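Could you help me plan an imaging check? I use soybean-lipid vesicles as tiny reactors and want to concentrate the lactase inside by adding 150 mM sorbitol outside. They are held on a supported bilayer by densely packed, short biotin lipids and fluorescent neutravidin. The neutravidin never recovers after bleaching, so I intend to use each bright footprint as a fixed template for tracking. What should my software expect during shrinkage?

Tell it to expect an expanding footprint perforated by dark holes. Your step should force enough water into the contact to raise blisters. These stretch the bonds and drive them sideways much harder than the thermal motion that your bleaching test measured. A fixed template could therefore reject reactors whose anchors are all intact.

1. Add a lipid dye and record both channels from before the sorbitol arrives.

2. Track the outer boundary afresh in each frame, allowing it to grow by roughly the area of the holes.

3. Accept holes that match membrane domes. Your dense, short bonds hinder transport in the gap, so expect small, closely spaced holes near the edge, without prominent rims, around a mostly intact centre.

4. Judge anchoring by summed linker intensity over the adhered area, corrected for background and bleaching. A constant sum supports displacement, while a drop suggests rupture. The evidence for conservation is modest, so test it with your soybean lipids.

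Review recordings beyond the first few minutes separately, because blisters may then bud and bonds may break.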